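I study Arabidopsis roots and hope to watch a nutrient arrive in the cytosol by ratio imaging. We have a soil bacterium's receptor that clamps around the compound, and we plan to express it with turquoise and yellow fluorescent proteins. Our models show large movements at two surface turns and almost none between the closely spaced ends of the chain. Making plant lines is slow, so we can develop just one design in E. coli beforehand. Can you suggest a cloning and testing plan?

A FRET ratio depends on the angle between the fluorophores as well as their separation. This is probably why fluorescent proteins on almost motionless, adjacent termini can make good sensors. Inserting both into your mobile turns may yield fewer hits, because their bulk can hinder folding or clamping. Even success with small dyes there would not rule that out.

Start with one fluorescent protein at each end of the uninterrupted receptor. Sample different angles by combining every available native or circularly permuted donor with every corresponding acceptor, without picking favourites. Scan the expressed proteins with and without nutrient, and retain those whose donor and acceptor emissions consistently shift in opposite directions. A falling ratio is as acceptable as a rising one.

Next, adjust each linker separately to three, five or seven residues. Check for a reversible donor lifetime change, and titrate the purified sensor with related root metabolites present. Recalibrate in root cytosol, where affinity and range may differ.

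Support for this ordering comes from few proteins. If your bacterial screen is empty, move to exposed loops distant from the binding site.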